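Sorting for CD31 and CD144 is meant to purify heart-lining cells grown from stem cells. Ordinary vessel cells in the dish have both proteins as well, so the harvest is a mixture, and its profile exaggerates vessel genes.

Scoring cells as Foxl2-positive and Sox9-negative is meant to count the ovary's granulosa cells. In sex-reversing mouse gonads, an expanded group of supporting-like cells also qualifies. They appear to spread beyond their usual home, so excluding that region isn't enough.

Both definitions work only while no other cell present happens to fit them.

**Exercise**

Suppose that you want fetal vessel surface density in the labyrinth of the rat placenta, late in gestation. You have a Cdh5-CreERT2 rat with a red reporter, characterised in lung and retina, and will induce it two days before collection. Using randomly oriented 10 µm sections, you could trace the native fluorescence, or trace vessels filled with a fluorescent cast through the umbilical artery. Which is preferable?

**Solution**

The reporter's specificity was established among different neighbours. Lung and retina contain no trophoblast, which could qualify here just as vessel cells and supporting-like cells do above. Its surface would then be added to the fetal total, and because the two circulations interweave, cropping wouldn't help.

For rats this is a suspicion. In Cdh5-CreERT2; Ai14 mice pulsed at E10.5, the E12.5 labyrinth has labeled sinusoidal giant cells and MCT1-positive syncytiotrophoblast I around maternal blood, probably because they express Cdh5. Unlabeled, MCT4-positive layer II separates them from labeled fetal endothelium and blood progenitors.

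Prefer the cast, checking for leaks and complete filling. Before trusting the rat reporter, stain for both MCT1 and MCT4 and examine the layers by confocal microscopy. An endothelial-specific label should leave both layers and the giant cells dark.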